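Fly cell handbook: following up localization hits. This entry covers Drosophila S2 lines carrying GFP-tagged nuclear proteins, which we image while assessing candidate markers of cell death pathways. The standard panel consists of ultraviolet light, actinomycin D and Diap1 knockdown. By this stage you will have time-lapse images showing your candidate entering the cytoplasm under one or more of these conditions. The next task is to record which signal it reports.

1. Tag a nuclear paralog of similar size in the same way. The candidate's images alone cannot distinguish targeted movement from general release. If the paralog shares the suspected regulation, substitute an unrelated soluble nuclear protein. Avoid histones and lamins, which damaged nuclei can retain.

2. Film both proteins across the whole panel on one schedule, starting before cells break apart. A protein can exit selectively under one stimulus and nonspecifically under the next.

3. Subtract background, then divide integrated cytoplasmic fluorescence by the cell's total. Compare with untreated replicates so that ordinary variation is not scored as movement.

4. Fractionate cells and blot the endogenous proteins, because tags can alter localization.

5. Make one entry per stimulus. Record "selective relative to comparator" when only the candidate moves, "not candidate-specific" when both do, and "specificity untested" when the comparator is missing. Joint movement does not reveal its cause, so record leakage only after a direct test with an inert nuclear reporter.

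6. Assign a pathway only to selective responses supported by inhibitors and genetics. Inhibition alone is insufficient, because preventing death can also prevent general release.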